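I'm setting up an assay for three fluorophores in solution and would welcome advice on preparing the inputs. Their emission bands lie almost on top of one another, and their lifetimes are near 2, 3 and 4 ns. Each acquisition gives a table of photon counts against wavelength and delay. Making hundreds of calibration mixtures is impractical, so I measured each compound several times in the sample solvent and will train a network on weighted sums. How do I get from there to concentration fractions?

The key choice is to normalize each wavelength separately and leave out the weak ones. With one factor for the whole table, the network can rely on slight spectral differences that real solutions may not reproduce. It can then score almost perfectly on held-out sums yet miss a real minor component entirely.

Begin by subtracting background, cropping decays from their peaks, and dividing each reference by its concentration at equal exposure. Form your weighted sums over all compositions, varying the replicates. Do this before normalizing, so that the weights remain true fractions.

Next, exclude wavelengths where replicate lifetime fits become erratic, since rescaling would inflate their noise. Keep that selection for every sample. In each table M, smooth the channel peak heights with a polynomial A(λ), and feed the network the flattened M(λ,t)/A(λ). Synthetic and measured tables get the same treatment.

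This is a starting default with limited testing behind it. Prepare several real mixtures, including some with a component near 10%, and see which normalization recovers them better.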